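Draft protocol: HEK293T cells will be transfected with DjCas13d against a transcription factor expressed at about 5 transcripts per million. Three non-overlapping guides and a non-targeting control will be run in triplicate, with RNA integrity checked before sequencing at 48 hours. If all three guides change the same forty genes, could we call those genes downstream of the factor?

Comments: Accidental guide matches are an unlikely explanation, because three different spacers would have to agree.

The integrity check sees only one product of unwanted activity, and such checks miss activity that doesn't yield it. DjCas13d can thus disturb hundreds of genes with rRNA intact, making hfCas13d preferable for abundant targets, though labs' findings vary and need checking locally.

That problem depends on plentiful target activating plenty of enzyme. This transcript is scarce, and earlier work suggests that either variant is acceptable for such targets. The usual reading is reasonable.

1. Keep DjCas13d and the planned controls.
2. Read the target's baseline level and knockdown from the libraries as usual.
3. Report the shared genes as downstream, whether directly or indirectly.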